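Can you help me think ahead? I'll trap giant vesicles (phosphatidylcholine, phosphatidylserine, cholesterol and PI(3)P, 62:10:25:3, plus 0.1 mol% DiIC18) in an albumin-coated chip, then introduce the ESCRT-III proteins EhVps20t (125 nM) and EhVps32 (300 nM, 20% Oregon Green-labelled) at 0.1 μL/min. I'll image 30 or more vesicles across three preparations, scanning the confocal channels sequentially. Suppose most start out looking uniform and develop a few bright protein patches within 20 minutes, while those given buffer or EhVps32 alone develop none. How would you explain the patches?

The telling detail is that EhVps32 forms patches only when EhVps20t is present. DiIC18 could in principle cluster or attract protein, but it is only one molecule per thousand lipids, and its positive charge is outnumbered a hundredfold by phosphatidylserine. The vesicles start out uniform, and the same dye produces no patches with buffer or EhVps32 alone, so it is an implausible cause. Sequential scanning also makes bleed-through unlikely.

I would explain the patches as local ESCRT-III assemblies. EhVps20t binds the anionic membrane, then recruits EhVps32 and nucleates its polymerisation. Because starting a polymer is slower than extending one, protein accumulates in a few bright domains.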